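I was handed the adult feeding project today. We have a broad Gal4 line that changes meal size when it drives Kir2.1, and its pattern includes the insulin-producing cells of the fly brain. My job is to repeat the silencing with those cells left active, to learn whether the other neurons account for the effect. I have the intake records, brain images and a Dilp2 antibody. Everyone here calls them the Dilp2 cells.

The usual move would be to put Gal80 under the Dilp2 promoter and trust it, but the name tells me nothing about whether it makes enough Gal80 for this driver. The ecdysis circuit is my warning. CCAP-Gal80 only partly blocks MIP-Gal4 in the CCAP neurons of abdominal neuromeres 1–4, while lines made from the co-expressed bursicon genes block it there, at least by larval reporter staining.

So I should widen my search. My cells also express Dilp3 and Dilp5, and I'll find out which Gal80 lines are obtainable for all three. I can't predict the winner, and an alternative might miss some of the cluster.

Each candidate goes with our actual driver and UAS-mCD8-GFP. I'll stain adults of the assay age, on the assay diet, wanting every Dilp2-positive cell free of GFP and the other neurons still labeled.

Then I'll measure intake with each Gal80, without it, and in parental controls. If lines disagree, the images should help me separate leakage from missing coverage. Normal feeding alone won't convince me that protection is complete.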